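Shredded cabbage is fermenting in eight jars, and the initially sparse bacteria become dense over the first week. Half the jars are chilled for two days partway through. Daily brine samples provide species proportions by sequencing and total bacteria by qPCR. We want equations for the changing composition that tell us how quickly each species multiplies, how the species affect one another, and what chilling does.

The usual log-ratio fit wrongly holds load N constant. Abundances xᵢ = Npᵢ follow d log xᵢ/dt = gᵢ + ΣⱼAᵢⱼxⱼ + Bᵢu, where u marks chilling. Subtracting reference D's equation gives:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + NΣⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

N multiplies only interactions. Nevertheless, in practice growth g can lose all agreement with absolute fits, while interactions A fare decently and perturbations B best. Avoid interpreting g when Var(N/mean N) nears or passes 1. Evidence is scant and comes from mice, so ridge-fit both equations and correlate each reference-subtracted parameter class.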